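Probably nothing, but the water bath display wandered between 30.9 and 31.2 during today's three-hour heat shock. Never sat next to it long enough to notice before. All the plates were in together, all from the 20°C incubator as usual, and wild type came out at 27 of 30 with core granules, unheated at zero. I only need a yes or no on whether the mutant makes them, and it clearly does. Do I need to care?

No, you don't need to care. A display moving between 30.9 and 31.2°C is ordinary for a water bath as its heater cycles, and the agar smooths out brief fluctuations, so the worms probably saw even less variation. It has most likely done this on all your previous runs too.

Your plates shared the same conditions, and 27 of 30 in heated wild type against zero in unheated animals shows that the heat shock worked. The mutant makes granules, so you have your yes. Jot the range in your notebook and keep the same settings next time.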